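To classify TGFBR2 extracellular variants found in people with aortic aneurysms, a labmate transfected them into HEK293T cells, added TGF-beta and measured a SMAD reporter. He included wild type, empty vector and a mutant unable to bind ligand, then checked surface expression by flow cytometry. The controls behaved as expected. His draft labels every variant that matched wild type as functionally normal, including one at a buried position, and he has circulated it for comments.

The normal labels are premature. HEK293T is a protein-production host, and such cells can hide a receptor defect from both the reporter and the cytometer. Unusually effective folding is one possible reason, which makes the buried substitution a particular concern. The non-binding mutant offers no reassurance because it would fail in any host.

He should take every apparent pass into vascular smooth muscle cells and an unrelated non-production line, using identical constructs, readout and timing. He should add benign variants and, if available, a mild folding mutant, which must show its defect before that host can support a normal label.

For each host, he should correct for transfection efficiency, calculate (variant − empty vector)/(wild type − empty vector), measure surface receptor and set thresholds from the benign and pathogenic controls. Only variants passing in both new hosts keep their label. Those failing in both become damaging, and the remainder are host-dependent or indeterminate.

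There is little evidence on how often labels will change, which his comparison will reveal for this set. His existing plates remain useful for detecting strong binding defects.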